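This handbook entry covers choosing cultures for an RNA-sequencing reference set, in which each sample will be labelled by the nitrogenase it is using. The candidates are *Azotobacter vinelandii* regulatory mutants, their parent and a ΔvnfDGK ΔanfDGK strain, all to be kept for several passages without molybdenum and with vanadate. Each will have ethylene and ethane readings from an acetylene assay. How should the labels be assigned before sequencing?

Never label a culture "Vnf/Anf" from ethane alone. After prolonged Mo starvation with vanadate, the double deletion makes about as much ethylene and ethane as its parent, despite lacking both enzymes. An ethane rule would put false labels into the reference set.

1. Verify the deletions by PCR, and immunoblot derepressed cells for NifDK, VnfK and VnfG. This gives evidence independent of the gases. Expect abundant NifDK in the depleted double deletion and little in the parent.
2. Make nitrogen-free medium with 1 µM vanadate and no molybdate. Incubate it for an hour with Mo-starved wild-type cells, because clean reagents and glass still leave a few nanomolar Mo. For ammonium medium, then add 28 mM ammonium acetate and incubate for another hour. Centrifuge and filter into polypropylene.
3. Passage at least three times in depleted ammonium medium to exhaust stored Mo. Wash, then derepress in depleted nitrogen-free medium for 8 hours at 30°C from OD600 0.3. Check cellular Mo by ICP-MS.
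4. Run the double deletion and parent with and without 1 µM Mo, since this comparison determines how the other cultures can be read. Include cell-free blanks for background and ΔnifDK for activity that depends on alternative enzymes.
5. Shake 5 mL of culture with 1.5 mL acetylene in a sealed 26 mL vial for 30 minutes at 30°C. Separate 500 µL of headspace on Porapak N (50–80 mesh) at 60°C.
6. Confirm that you can detect ethane at about half a percent of the ethylene, because even depleted ΔnifDK gives only about 1%. With Mo, expect roughly eightfold more ethylene from parent and double deletion, and no detectable ethane.
7. Accept the depleted double deletion as the inactive reference only if it matches the blanks while the parent is active. Otherwise, record it as active without Vnf or Anf. Label other cultures only where genetic or protein evidence supports the assignment, and leave the rest out of the reference set.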